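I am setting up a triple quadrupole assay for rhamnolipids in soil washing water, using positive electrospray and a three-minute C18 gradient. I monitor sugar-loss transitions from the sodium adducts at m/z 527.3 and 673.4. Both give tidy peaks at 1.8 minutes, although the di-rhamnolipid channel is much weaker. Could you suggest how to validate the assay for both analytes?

Your two channels peak together, whereas these compounds normally separate on C18. Either the gradient is too fast or one compound feeds both. Mono-rhamnolipid can apparently acquire rhamnose in the source, ahead of the first quadrupole, so a selective transition cannot exclude it.

1. Inject each standard alone and lengthen the gradient until the di-rhamnolipid clearly elutes first. Until then, coelution tells you nothing about origin.

2. Run pure mono-rhamnolipid at sample-level concentrations while recording both channels. A 673.4 response at the mono retention time points to source formation. This behavior has little documentation across instruments, so test yours.

3. Run pure di-rhamnolipid likewise, since it can lose sugar and register at 527.3. Never assume the heavier ion is the parent. Reducing cone voltage will not decide this, because it may preserve source products too.

4. Rerun the waters and integrate each analyte only at its own standard's retention time.

If the weak channel still merely follows the mono peak, flag it as a probable artifact and report di-rhamnolipid as not detected.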